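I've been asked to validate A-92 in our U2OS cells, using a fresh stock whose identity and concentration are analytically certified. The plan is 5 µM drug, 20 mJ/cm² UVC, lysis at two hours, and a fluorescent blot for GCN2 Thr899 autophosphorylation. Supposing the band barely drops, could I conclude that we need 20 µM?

Most people would suspect degraded compound, but the fresh, certified stock answers that. What bothers me is using one signal to declare a process still running. Where a remnant produces nearly the full signal, even severe impairment looks trivial. After a conditional receptor deletion, a mouse brain region can retain almost normal RNA staining while many neurons have no receptor currents, probably because expressing cells hide the rest.

Thr899 could be my stain. Perhaps a trickle of activity keeps GCN2 phosphorylated but can't keep its substrate ahead of phosphatases. That's untested, but I'd risk mistaking a sufficient dose for a failed one.

So I couldn't conclude that. A-92 can prevent eIF2α phosphorylation with little effect on Thr899, and 20 µM can itself trigger the phosphorylation I want to block. The record across labs is mixed, so I'll test vehicle and five doubling doses from 1.25 µM, each with and without UVC. Using phospho-Ser51 over total eIF2α, I'll accept the lowest dose that cancels the UV-induced increase and leaves unirradiated cells at baseline.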